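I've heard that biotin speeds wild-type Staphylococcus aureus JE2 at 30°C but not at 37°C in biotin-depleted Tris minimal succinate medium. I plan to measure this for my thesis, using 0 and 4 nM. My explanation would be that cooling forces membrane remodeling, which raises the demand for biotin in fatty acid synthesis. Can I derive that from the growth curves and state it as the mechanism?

No, you can offer it only as a hypothesis. In that system, the supplement reduces doubling time by about a third at 30°C and leaves it detectably unchanged only at the warmer setting of 37°C.

Consider what the curves contain. Cells multiply exponentially, so the slope of ln(blank-corrected OD600) against time gives a rate, k, and doubling time is ln 2/k. A doubling time two thirds as long means a rate 1.5 times as high. That increase tells you the cells' own biotin supply falls short of what faster growth requires.

A shortfall can come from higher demand or lower supply. Membrane adjustment might raise demand, since fatty acid synthesis needs biotin. But cells might instead make or retain less biotin when cool, and either cause could give the same slopes.

Results also differ among laboratories, so establish the effect in your hands first. Share one washed inoculum, at OD600 0.0001, among triplicate wells with 0 or 4 nM biotin at 30°C and 37°C. Report the four doubling times as your finding, and put membrane remodeling in the discussion as a possible cause.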